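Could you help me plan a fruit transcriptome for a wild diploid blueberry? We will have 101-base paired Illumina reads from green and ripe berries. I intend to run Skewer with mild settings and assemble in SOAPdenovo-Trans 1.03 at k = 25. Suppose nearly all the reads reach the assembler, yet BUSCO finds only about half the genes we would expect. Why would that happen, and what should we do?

That is the kind of loss to expect from this pipeline. On blueberry reads like yours, mild Skewer trimming leaves SOAPdenovo-Trans at k = 25 with roughly half the BUSCO recovery it achieves after strict Trimmomatic trimming. High read survival is therefore no reassurance. The habit of trimming mildly suits Trinity and Trans-ABySS, where it usually adds a few genes.

The mechanism is unsettled. Poor-quality bases left in the reads may disrupt the assembly graph, or the two trimmers' handling of adapters may be responsible. The following preparation works in either case.

1. Set aside the original reads for any variant analysis, because error correction can conceal true differences.

2. Run Rcorrector at default settings. It generally raises completeness, but you still need the next step.

3. Replace Skewer with Trimmomatic. Clip adapters, then apply SLIDINGWINDOW:4:15 and MINLEN:30. This change matters most. Q15 has not been shown to be the best threshold, but it is effective in this procedure.

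4. Accept the loss of reads, even if it approaches one in four. Assemble the remainder and run BUSCO.

5. Use both fruit stages, since extra libraries bring extra genes. Pooling reads can drop some genes, whereas merging separate assemblies can leave more redundancy. Try both routes on the same libraries and compare their BUSCO results.

6. Compare Trinity with SOAPdenovo-Trans at k = 21 and with multiple k-mers. With strictly filtered reads, either setting can be as complete as Trinity or more so. Inspect contiguity and accuracy too, as they sometimes suffer with multiple k-mers.

If you settle on Trinity and gene recovery is your priority, trim mildly. If you stay with SOAPdenovo-Trans, build the final assembly from the corrected, strictly trimmed reads.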